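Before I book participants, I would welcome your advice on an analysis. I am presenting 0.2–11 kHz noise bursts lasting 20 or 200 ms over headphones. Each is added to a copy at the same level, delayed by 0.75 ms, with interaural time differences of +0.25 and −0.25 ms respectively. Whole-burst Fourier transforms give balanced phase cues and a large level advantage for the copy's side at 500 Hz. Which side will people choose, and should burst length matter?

Expect the leading side, with a larger contribution from the overlap at 200 ms.

Start by widening your level analysis. Writing D for delay, T for the interaural time difference (ITD) and f for frequency, the lead-side gain is 2|cos(πf(D+T))| and the lag-side gain is 2|cos(πf(D−T))|. Your lead-side ear has nulls at 500, 1,500 and 2,500 Hz, while the other has them at 1,000 and 3,000 Hz, and so on. These conflicting differences seem to move the image very little, so relying on 500 Hz gives the wrong side. Add a 0.25 ms delay for contrast. There D equals T, every level difference supports the lag, and choices should reverse.

Next, recover the timing that your transforms average away. Each cochlear band fluctuates deeply, and its ITD leans toward the lead during growth and the lag during decay.

1. Filter the mixture at each ear with a 0.2–1.5 kHz gammatone bank.
2. Use the Hilbert transform to get envelope and phase. The running ITD is the phase difference between ears over 2πf.
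3. Calculate z = (envelope derivative − mean)/standard deviation, taking both statistics from the derivative during the overlap, per ear and band.
4. Give each sample the weight 1/(1+exp(−z)) in each ear, and multiply the pair.
5. Tally weighted ITDs from start to finish, averaging histograms across bands and roughly 100 tokens per duration. Look for a shift or skew toward the lead.

Suspect your code if the unweighted overlap sits off center or if weighting shifts independent noises.

Finally, give participants independent-noise pairs with matching timing. These retain the onset difference, so identical-noise responses minus independent-noise responses estimate what the overlap adds at each duration. If you later try longer delays, offer a two-image response beyond about 4 ms. Treat the weighting as a working model with modest behavioral support, check it against those differences, and calibrate before quoting angles.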